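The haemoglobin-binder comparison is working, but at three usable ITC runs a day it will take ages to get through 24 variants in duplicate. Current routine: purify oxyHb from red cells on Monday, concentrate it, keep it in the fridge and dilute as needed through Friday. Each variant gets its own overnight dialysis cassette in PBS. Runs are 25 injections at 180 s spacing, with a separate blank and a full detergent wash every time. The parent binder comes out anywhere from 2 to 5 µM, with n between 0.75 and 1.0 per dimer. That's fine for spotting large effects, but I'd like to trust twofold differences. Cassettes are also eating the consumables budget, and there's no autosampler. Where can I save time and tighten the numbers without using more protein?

The biggest gains will come from using one frozen haemoglobin batch and one buffer batch for everything. Your stock ages through the week, which is my first suspect for the scatter. Plot the parent's Kd and n against weekday: a drift points to ageing, while random scatter suggests concentration errors or poorly constrained fits.

Make one large preparation, exchange it into your PBS and snap-freeze single-use aliquots in liquid nitrogen for storage at −80 °C. Do this the same day, since millimolar oxyHb left overnight without reductant can lose binding to some partners, probably through side chain oxidation that a spectrum won't show. Thaw one aliquot daily, spin it and take a spectrum for concentration and haem oxidation, rejecting anything above about 5% methaemoglobin. Compare fresh and thawed material once with the parent. This also gives you Mondays back.

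Replace the cassettes with reusable desalting columns equilibrated in that same PBS, and measure concentrations afterwards. If dilution or recovery is a problem, use ordinary dialysis tubing, with several variants sharing one beaker.

On a 200 µL instrument, try a 0.4 µL first injection followed by 12 or 13 of 3 µL at 120 to 150 s, provided the signal returns to baseline. That cuts titration time from 75 minutes to about 30 and gives larger heats from the same protein. Aim for 30 to 40 µM dimer in the cell, with ten times that of binder in the syringe. If that exceeds your current amounts, the binder saved on blanks should help cover it.

Run one blank per buffer batch and fit a constant offset, adding individual blanks only when the final heats look odd. Rinse with water and buffer between runs, keeping detergent for the end of the day, precipitation or a noisy baseline. Six runs a day should then be realistic, or about two weeks including controls.

Before starting the panel, run the parent three times. Agreement within about 20% makes twofold differences credible in duplicate. Then repeat it every day or two, put each variant's duplicates on different days and save third runs for borderline cases.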